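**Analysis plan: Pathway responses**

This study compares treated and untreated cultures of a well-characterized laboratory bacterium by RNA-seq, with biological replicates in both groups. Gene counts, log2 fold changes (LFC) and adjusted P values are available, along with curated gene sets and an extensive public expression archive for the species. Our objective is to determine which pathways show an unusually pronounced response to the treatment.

Bacterial fold changes partly reflect how variable each gene is across conditions generally, so unadjusted enrichment overlooks constrained pathways. We will estimate this transcriptional plasticity from several hundred diverse archived samples, as each gene's standard deviation of log expression, detrended against its mean and recentered on the average fit.

Within each direction, significant genes' log10|LFC| will be regressed on log10(plasticity) by LOESS. Enrichment will use sign(LFC) × (10^residual + 10^(mean fitted value)). Because supporting evidence is limited, we will also report conventional rankings and verify newly detected pathways independently.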